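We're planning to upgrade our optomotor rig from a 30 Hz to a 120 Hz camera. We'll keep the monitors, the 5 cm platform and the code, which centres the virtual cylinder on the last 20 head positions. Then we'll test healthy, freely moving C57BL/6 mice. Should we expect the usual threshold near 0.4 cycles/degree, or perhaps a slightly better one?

Your upgrade also changes how sharply the scene answers the animal's movements. When a subject can perceive a correction, speeding it up can turn it into something to react to, and every reaction then calls up another correction.

Twenty frames will span about 0.17 seconds instead of 0.7, so the stripes will expand much more abruptly on one side as the cylinder catches up. Rapid shifts can startle mice, probably by suggesting an oncoming object, and a startled mouse drags the cylinder along again. I would therefore be prepared for more agitation and possibly a lower threshold, with no change in vision. The evidence is only qualitative, so I can't tell you how much lower.

Keep the recentering slow despite the faster camera. Raise the window to 80 frames to preserve its duration, leaving stripe rotation and scoring angles unfiltered. Then recheck with live mice, since replayed video can't react. If the logs show head jerks following cylinder shifts and setting off new ones, lengthen the window until they cease, and lock it before collecting thresholds.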